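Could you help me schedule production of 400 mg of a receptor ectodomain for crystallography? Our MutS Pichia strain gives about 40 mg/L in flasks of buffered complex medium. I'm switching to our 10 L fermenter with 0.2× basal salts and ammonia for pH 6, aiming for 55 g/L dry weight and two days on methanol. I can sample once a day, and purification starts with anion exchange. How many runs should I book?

Most people would extrapolate from the flask titer, run the medium as written and intervene if a daily gel looked bad. That could cost you an entire batch. In salts this dilute, proteolysis can begin suddenly and eliminate the product before your next sample. Put about 5 g/L ammonium chloride in at the start, and book one pilot before fixing the number of runs.

Your flask medium is rich in nitrogen. The fermenter's reserve is just the ammonia needed to neutralize its acid, about 70 mM at 0.2× compared with 350 mM at 1×. Later additions follow pH, so they may fail to maintain it.

Here is what I would do.

1. Make each liter with 3.5 g potassium sulfate, 2.8 g magnesium sulfate heptahydrate, 0.2 g calcium sulfate, 0.8 g KOH and 5.3 mL of 85% phosphoric acid, plus your standard glycerol and trace salts.
2. Add 5 to 6 g/L ammonium chloride, meaning 50 to 60 g for 10 L of medium. Only then titrate with ammonia and inoculate.
3. Arrange help so that someone measures ammonium and freezes supernatant every few hours from the start of glycerol feeding. If the level is sliding toward zero, add more straight away.
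4. Follow full-length ectodomain on reducing gels, which expose cleavage masked by disulfides. Let its peak set your harvest time. If it degrades while ammonium is abundant, try less biomass and a briefer induction.
5. Diafilter or dilute before anion exchange, as you will start about 12 mS/cm higher.
6. Divide 400 mg by the pilot's purified, intact yield, round up and book a spare run.

The evidence covers only a few similar proteins induced for under a day, and nitrogen starvation is an unproven explanation. For your two days, treat the dose as a first estimate. You may also need extra phosphate, potassium and magnesium.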